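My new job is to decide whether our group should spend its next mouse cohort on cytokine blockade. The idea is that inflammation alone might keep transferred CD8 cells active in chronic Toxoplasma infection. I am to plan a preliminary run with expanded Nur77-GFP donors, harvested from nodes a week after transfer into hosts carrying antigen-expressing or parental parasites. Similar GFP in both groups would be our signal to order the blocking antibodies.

That purchase depends on ruling out antigen, and equal GFP can't do it. In chronic mouse toxoplasmosis, expanded CD8 cells can have matching day-seven GFP while full dye dilution is around five times as frequent with antigen.

I'll load the donors with CellTrace Violet and compare fully diluted fractions, node type by node type, against time-matched parental infection. Inguinal nodes won't serve as background because dilution is about as common there as in deep cervical nodes. If antigen clearly increases dilution, I'll reject the inflammation-only explanation and redesign the blockade study around an antigen-dependent response.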